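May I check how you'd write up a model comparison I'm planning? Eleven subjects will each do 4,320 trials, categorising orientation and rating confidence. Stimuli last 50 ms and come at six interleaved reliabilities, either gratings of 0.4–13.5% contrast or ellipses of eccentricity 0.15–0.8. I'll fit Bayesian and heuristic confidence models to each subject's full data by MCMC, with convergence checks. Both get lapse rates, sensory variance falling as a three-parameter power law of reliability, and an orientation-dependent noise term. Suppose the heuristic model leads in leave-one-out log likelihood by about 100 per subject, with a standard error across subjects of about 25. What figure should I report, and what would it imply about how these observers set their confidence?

Leave-one-out log likelihood scores how well each model predicts held-out trials, with flexibility already accounted for, and differences add across trials and subjects. So a lead of 100 per subject is about 1,100 in total, or 0.023 nats per trial if you're using natural logs.

Could the power law be creating that lead? The Bayesian model ties its criteria to sensory noise, so wrong noise values might hurt it more. But you have three parameters describing just six levels of something that should fall smoothly, which leaves little room for error. As a rough scale, misjudging the noise standard deviation by 10% over the 720 trials at one level costs several log likelihood units. You'd need large misses at several levels, with the cost falling mostly on one model although both use the same function and fit it freely. I don't see that plausibly supplying 100 units.

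I'd report the mean difference as 100 ± 25 (SEM, 11 subjects) in favour of the heuristic model, with a 95% interval of roughly 45 to 155. Show the individual differences too, so readers can see how many subjects favour it.

At four standard errors, that's good evidence that these observers' confidence departs systematically from the Bayesian model you tested. I'd write that their reports are better described by the heuristic rule than by a readout of the posterior probability of being correct.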